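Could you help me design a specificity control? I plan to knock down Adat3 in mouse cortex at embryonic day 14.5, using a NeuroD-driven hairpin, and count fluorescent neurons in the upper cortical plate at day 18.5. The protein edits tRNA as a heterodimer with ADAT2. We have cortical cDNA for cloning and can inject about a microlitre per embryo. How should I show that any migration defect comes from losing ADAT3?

Use a rescue, but build it around the fact that your protein works as half of an assembly. When a plasmid drives production of one component, the cell's supply of the other need not keep pace, and unpaired molecules may never become useful protein. ADAT3 tends to aggregate by itself in vitro, and native ADAT2 is probably too scarce to stabilise what you add. Resistant ADAT3 alone fails to correct this defect, which could persuade you to discard a real phenotype.

So clone both subunits, even though you are silencing only one. Make ADAT3 hairpin-resistant and put both under the NeuroD promoter. Beside a non-targeting control, run the knockdown with empty vector, ADAT3, ADAT2, and the two together. Also express ADAT2 and the pair without knockdown to catch overexpression effects. Titrate ADAT3 plasmid around 0.75 µg/µl with ADAT2 present, and keep the lowest fully effective dose. Recovery with only the pair supports specificity, and an unsuccessful ADAT3-only group is no proof of off-target activity.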